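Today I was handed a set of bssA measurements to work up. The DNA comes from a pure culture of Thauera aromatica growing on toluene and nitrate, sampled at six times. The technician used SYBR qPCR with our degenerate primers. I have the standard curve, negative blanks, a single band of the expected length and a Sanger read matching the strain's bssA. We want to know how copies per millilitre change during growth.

Do I believe that this signal is bssA? I would hesitate with groundwater or soil, where broad primers meet countless genomes and many rare, unrelated products can inflate the fluorescence while escaping both gel and Sanger checks. These bottles hold one strain, so that diverse pool of templates is missing, and the band and read are reasonable evidence of identity. I will convert Cq values using the standard curve, account for dilution, elution and culture volumes, and plot copies per millilitre against time as usual.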